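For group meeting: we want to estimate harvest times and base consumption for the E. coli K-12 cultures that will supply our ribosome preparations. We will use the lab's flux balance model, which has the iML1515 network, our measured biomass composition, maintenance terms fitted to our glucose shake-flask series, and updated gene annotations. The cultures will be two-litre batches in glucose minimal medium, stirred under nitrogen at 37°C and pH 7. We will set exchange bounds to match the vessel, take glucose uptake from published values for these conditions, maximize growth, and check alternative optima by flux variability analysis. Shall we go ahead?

Under nitrogen, with no alternative electron acceptor, our cells will ferment, so we need to ask which parts of the model carry over. The network contains mixed-acid fermentation, closing oxygen exchange will engage it, and our glucose uptake value is for the right conditions. Updated annotations should matter little unless they removed reactions. Our biomass composition may shift somewhat, but probably too little to dominate the error, and any oxygen-dependent component would announce itself as zero growth.

The maintenance terms are more troubling, because we fitted them in shake flasks, where the cells were presumably respiring. Those terms absorb whatever ATP the model thinks respiration produced beyond biosynthetic needs. If the model's respiratory chain is more efficient than the real one, the fit inflates maintenance to compensate, and aerobic predictions still look excellent. Fermentation yields only about three ATP per glucose, and that compensating error no longer cancels. We therefore risk predicting growth that is too slow and too much acid per gram of cells. We are fairly confident that the transfer is unsafe, though published results on this are mixed and we are less sure of the size of the error.

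Would flux variability analysis warn us? It could reveal ambiguity in the acid products, but every solution would share the same maintenance assumptions, so narrow ranges could still be wrong. And the consequences matter: if we predict 0.3 per hour and the cells manage 0.4, eight hours gives us over twice the expected biomass, and we could be harvesting ribosomes from cells already running out of glucose.

So we should go ahead, but treat the first two-litre batch as a calibration, harvesting by optical density and logging biomass, glucose and base addition. We will hold non-growth maintenance fixed, since one growth rate cannot separate both terms, refit the growth-associated term, and schedule later batches from that version once it also reproduces the recorded base use.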